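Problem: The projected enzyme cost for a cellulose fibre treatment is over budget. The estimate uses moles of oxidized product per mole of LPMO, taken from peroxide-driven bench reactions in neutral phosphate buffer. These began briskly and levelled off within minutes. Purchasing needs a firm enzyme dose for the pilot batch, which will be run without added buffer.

Possible cause: The bench buffer depressed total turnover. Certain LPMOs inactivate early in phosphate and undergo copper reduction around ten times more slowly, though few have been tested.

Action: Repeat complete curves in phosphate, MOPS and process liquor at equal pH and temperature. Record initial rates separately from totals. Spike stalled, peroxide-containing samples with enzyme; a restart signals inactivation. Titrate ascorbate (25–800 µM) to probe reduction, which cuts output only when re-reduction falls behind. Base the dose on turnover in process liquor. Dividing it by ten would wrongly equate reduction speed with yield.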